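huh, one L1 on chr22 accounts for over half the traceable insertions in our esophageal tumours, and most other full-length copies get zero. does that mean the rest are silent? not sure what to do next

No, zero means only that you traced nothing to them. Assuming you assign sources by 3′ transductions, you see just the offspring that carry downstream sequence. An element with efficient polyadenylation at its own end can be active yet invisible, as can one with a repetitive flank or one missing from your source list. Many full-length copies really are inactive, though, through broken ORFs or promoter methylation.

Your result is very plausible. Check whether the locus is the L1 in TTC28 at 22q12.1, a well-known dominant source in esophageal and colorectal cancers.

I'd first calculate what fraction of all somatic insertions is traceable, per tumour, since half of those may be a small share of the total. Then add non-reference full-length L1s from the matched normals to your source list, and rerun the search against about 10 kb downstream of each.

For the remaining zeros, prioritise L1HS copies with two intact ORFs. Long reads on a few high-burden tumours would give you both promoter methylation and internal variants that link some untagged insertions to sources. With existing RNA-seq, look for readthrough into unique flanks, though its absence is weak evidence. A methylated, unexpressed copy is probably silent, while an unmethylated, expressed one is a candidate for a retrotransposition reporter assay. Until then, report them as having "no detected transductions".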